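# Check host DNA before calling a coprolite human

At Neolithic and Bronze Age settlements in Britain, coprolites identified as human by faecal lipids can yield abundant dog DNA, sometimes with very little human DNA. Reconstructing human diet or parasite infection from loose coprolites depends on knowing who produced them, especially where people lived with dogs. Accepting the lipids alone therefore risks crediting people with a dog's meals and parasites.

## Why the results can disagree

One possible explanation is that such specimens come from dogs, with the lipids pointing to the wrong producer. However, dog DNA could also enter a human coprolite through eaten dog tissue, the surrounding deposit or later contamination. When lipids and DNA are analysed at different times, subsampling, storage and handling may differ too. Running both on the same material will show whether the methods themselves disagree.

## What to do

1. Check host DNA even when the lipids say human and nothing about the specimen looks canine.
2. Shotgun sequence material from the interior, alongside adjacent sediment and a blank. About 2–4 million reads is a reasonable starting depth.
3. Compare dog and human read counts in the specimen and both controls, and check each host's reads for ancient DNA damage.

## How to read the result

- Damaged human reads with little dog DNA support the lipid attribution.
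- Damaged dog reads well above both the human reads and the controls favour a dog, though they do not exclude a meal of dog tissue.
- Undamaged dog reads, or similar levels in the blank, suggest contamination.
- Similarly abundant dog reads in specimen and sediment leave the producer unresolved, because settlement deposits can themselves contain faeces.
- Too few host reads leave the producer unconfirmed, so report the attribution as resting on lipids alone.

## How far this reaches

That the methods can conflict does not tell you how often they do, or whether unambiguous lipid profiles are affected. Don't assume that the conflict carries over to other regions, periods, burial conditions or animals. Check there before rejecting existing attributions.

## When the usual approach is still right

Lipids and DNA can agree in identifying a dog coprolite. You need no host test to report only that a parasite's eggs were present at a site. Gut contents securely located within an undisturbed human burial can be attributed from the skeleton.

## The decision

Where dogs were present and your conclusion needs a human producer, check host DNA first. If ancient dog DNA dominates despite human lipids, report both results, call the specimen possibly canine and leave it out of human diet and parasite tallies.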